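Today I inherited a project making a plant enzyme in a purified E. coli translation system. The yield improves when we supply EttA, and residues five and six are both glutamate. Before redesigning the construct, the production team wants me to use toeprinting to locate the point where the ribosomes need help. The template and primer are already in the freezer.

Poor yield need not mean parked ribosomes. They may be dropping off, leaving nothing for reverse transcriptase to hit. To catch them I will use EttA-EQ2, which cannot hydrolyse ATP and stays bound. Its expected start-codon band should not put me off, because enough ribosomes can get further. That makes six reactions: our construct and a glutamate-to-glutamine version, each with buffer, active EttA or the mutant. I will accept an internal band only if the glutamine version lacks it under the same treatment. If the mutant shows only initiation, I will use less.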